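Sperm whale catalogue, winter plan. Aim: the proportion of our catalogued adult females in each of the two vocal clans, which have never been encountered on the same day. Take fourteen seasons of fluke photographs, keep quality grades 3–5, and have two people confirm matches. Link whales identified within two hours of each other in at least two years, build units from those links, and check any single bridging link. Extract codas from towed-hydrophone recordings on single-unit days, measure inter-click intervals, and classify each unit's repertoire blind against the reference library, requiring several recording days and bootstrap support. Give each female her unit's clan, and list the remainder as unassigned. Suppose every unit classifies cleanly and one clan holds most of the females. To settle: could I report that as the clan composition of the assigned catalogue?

Because each female inherits her clan from her unit, the main danger is a link that joins whales from different clans. Units do travel together for hours or days, so a two-hour window can capture temporary companions. However, you require the association in at least two years and inspect single bridges. More decisively, the clans have never been encountered on the same day, so these data offer essentially no route to a link between them. Merging two units of the same clan would alter the number of units without altering your proportion of females.

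The hydrophone raises a related concern, since codas can carry for roughly a few kilometres and may come from whales you did not photograph. On a supposed single-unit day, though, those unseen neighbours would most likely belong to the same clan. Consistently borrowing the wrong repertoire across several recording days is improbable. One talkative animal or a short recording could also skew a repertoire, but repeated days and bootstrap support guard against that, and your units all classify cleanly.

Unequal sampling deserves more thought. As a rough illustration, a female with a 30% chance of identification each season has about a 95% chance of appearing in at least two of fourteen seasons, while one with a 5% chance has only about 15%. A clan that visits rarely could therefore be underrepresented among assigned females. That would matter for a claim about the regional population or the entire catalogue, but you restrict yours to assigned animals and list the remainder. Similarly, deaths and recruitment would complicate a statement about whales alive today, whereas a catalogue is understood to be cumulative. Photo grading and two-person matching should keep duplicate identities too rare to overturn a clear majority.

Yes, I would go ahead as planned and report the result as the clan composition of the assigned catalogue. I am confident that the remaining risk of misassignment is small for that claim.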